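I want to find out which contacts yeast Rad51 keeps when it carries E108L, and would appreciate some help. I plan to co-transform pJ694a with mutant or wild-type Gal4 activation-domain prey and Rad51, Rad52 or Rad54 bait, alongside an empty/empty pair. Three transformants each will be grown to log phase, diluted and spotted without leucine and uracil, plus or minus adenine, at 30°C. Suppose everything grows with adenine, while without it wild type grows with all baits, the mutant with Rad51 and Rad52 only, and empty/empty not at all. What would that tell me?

The obvious reading is that E108L keeps its contacts with Rad51 and Rad52 but loses the one with Rad54. Growth with adenine shows that the cells carry both plasmids and are viable, while growth without it reports activation of ADE2.

What could undo this is a fusion that switches on ADE2 by itself, which the empty/empty pair cannot reveal. If the mutant prey did that, however, it would support growth whichever bait was present. Its failure with Rad54 shows that it doesn't. The same combination shows that the Rad54 bait is silent on its own, so wild-type growth with that bait is meaningful.

That leaves the Rad51 and Rad52 baits, which would have to activate transcription unaided for their positives to be false. Your plates don't formally exclude this, and spotting each with empty prey vector would document it. It is unlikely to be the explanation, though, since these are wild-type recombination proteins with no normal role as transcriptional activators, and both are familiar two-hybrid partners of Rad51. The mutation is only in the prey, so it cannot have given either bait a new activity.

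Growth with those two partners also argues that the mutant fusion is made, enters the nucleus and is reasonably well folded. Comparable growth to wild type down the dilution series would make a general shortage of protein a poor explanation for the Rad54 result.

The straightforward reading holds. Rad51 E108L still associates with wild-type Rad51 and with Rad52, while its interaction with Rad54 is lost or weakened below what adenine selection can detect. That makes it a candidate separation-of-function mutant, with E108 contributing to the Rad54 contact either directly or through local structure.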